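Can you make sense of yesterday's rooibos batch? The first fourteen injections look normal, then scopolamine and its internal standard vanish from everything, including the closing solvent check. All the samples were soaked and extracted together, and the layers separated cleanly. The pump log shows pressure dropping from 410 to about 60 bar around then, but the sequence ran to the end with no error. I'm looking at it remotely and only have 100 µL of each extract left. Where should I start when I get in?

Start by looking for a leak at the column inlet or upstream. A fall from 410 to 60 bar suggests a fitting let go, and the failed solvent check points to the instrument. The pump probably never crossed its low-pressure limit.

Stop the flow remotely if you can, and keep the extracts cold. When you get in, recap them and work through these checks:

- Look for liquid or residue at the column inlet, preheater and injection valve, then run low flow and touch a tissue to each joint. Remake any slipped connection with a new ferrule.
- If everything is dry, check solvent levels, purge both channels and measure the flow. Low delivery suggests air, a sticking check valve or a leaking purge valve.
- If pump delivery is correct, look for flow escaping to the injector waste, which suggests a failed rotor seal. Otherwise, try another column.

Don't inject any extract until pressure is normal and two standards show the usual retention and area. Then transfer the extracts to low-volume inserts and check the needle depth. At 2 to 5 µL per injection, you have plenty.

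Rerun everything, including the first fourteen unless a passing QC brackets them. You shouldn't need to re-extract if internal standard areas hold up. Set a minimum pressure above 60 bar but below your normal gradient minimum, so the next leak stops the run.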